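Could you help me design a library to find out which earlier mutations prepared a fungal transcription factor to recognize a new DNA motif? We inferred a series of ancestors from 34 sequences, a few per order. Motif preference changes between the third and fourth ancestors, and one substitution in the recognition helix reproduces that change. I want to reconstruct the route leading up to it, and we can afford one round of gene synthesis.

Most people would start by combining the helix substitution with every change preceding it. However, "preceding" depends on its date, and your assay shows only what it can do. With a few sequences per order, separate later gains can look like one old event. Your library could then explore backgrounds in which the substitution never arose.

Before ordering, collect all usable homologs, including transcriptome sequences, close outgroups and especially early-branching members of each order. Rebuild the tree and ancestors, and relist each branch's changes. Check the helix site's posterior probabilities at both nodes, count its origins, and subsample to see whether its placement settles as sequences are added.

If it has one stable origin on that branch, build the library around it using the revised ancestors. If it appears only in separate younger clades, first test the revised branch's changes near the DNA in the revised older ancestor, and build around those that shift preference. Finding the same motif preferences in old and new ancestors would not confirm your original order of events.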